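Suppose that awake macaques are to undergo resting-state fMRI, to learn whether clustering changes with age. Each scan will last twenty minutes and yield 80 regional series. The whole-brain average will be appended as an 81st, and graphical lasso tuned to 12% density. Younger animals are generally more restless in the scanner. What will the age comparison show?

Notice that the unwanted common signal is handled by the same estimator that is told to discard most connections. Conditioning on a variable matches regressing it out when coefficients are unpenalized. With a penalty, the equivalence is no longer guaranteed, because the links that would perform the adjustment can themselves be shrunk.

The appended average is the vulnerable variable here. If it adjusts for little, restlessness could create an apparent age effect or conceal a true one.

In human fMRI, on limited evidence, an extra global node leaves motion relationships unchanged, possibly for this reason, while prior regression reduces them. Graphical lasso alone is sensitive to motion at about 5–25% density and largely insensitive above that. For macaques, both the failure and its range are suspicions to test.

Build three sets of graphs: without the average, with it appended, and from residuals after regressing each region on it. At matched densities of roughly 2–50%, correlate clustering with mean framewise displacement, and compare versions by a paired bootstrap over animals. If the pattern carries over, the first two should agree and the third show weaker motion dependence. In that case use the residuals, reporting the unregressed age comparison alongside, because regression can itself distort group differences.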